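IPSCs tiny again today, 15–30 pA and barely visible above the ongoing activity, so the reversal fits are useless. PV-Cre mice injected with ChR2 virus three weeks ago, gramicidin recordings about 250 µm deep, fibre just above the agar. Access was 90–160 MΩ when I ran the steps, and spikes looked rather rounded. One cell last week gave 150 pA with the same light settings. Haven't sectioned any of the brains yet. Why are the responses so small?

My best bet is the access resistance. At 90 to 160 MΩ it rivals or exceeds the cell's input resistance in vivo, so you lose much of the current and filter the peak, just as you are filtering the spikes. Your voltage steps also fall well short of the command, reducing the driving force. Check whether the 150 pA cell had better access. Aim for below about 60 MΩ, using 3 to 4 MΩ pipettes, 80 µg/mL gramicidin freshly sonicated into warm internal, and less clean solution in the tip, and correct voltages for the remaining resistance. With that mix, patches still above 100 MΩ ten minutes after sealing seldom become usable, so try a new cell. The cutoff is approximate, so log access from sealing to check it, especially if you keep a clean tip fill.

Next is patchy expression, since that good cell may simply have been nearer the injection. Three weeks is usually enough, but section a brain now and compare the fluorescence with your recording sites. If it is sparse, record closer or inject at several sites.

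Light could also be limiting, as blue light falls off steeply through agar and cortex. Measure the output, aim for several milliwatts at the tip, thin the agar and clear any blood. Responses that keep growing with power mean you are short of saturation.

The quickest test is a whole-cell recording at the same spot, with low chloride internal, held near 0 mV. Large IPSCs implicate access, while small ones implicate expression or light. Meanwhile, average 10 to 20 sweeps per voltage, well to either side of reversal.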